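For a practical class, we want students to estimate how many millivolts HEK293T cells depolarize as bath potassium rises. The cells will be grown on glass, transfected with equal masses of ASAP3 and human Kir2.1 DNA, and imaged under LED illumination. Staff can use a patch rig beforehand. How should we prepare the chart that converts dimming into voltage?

Your chart must describe a sensor that has another overexpressed protein beside it. Such a neighbour can alter how a reporter responds, quite apart from changing the quantity reported.

Here the neighbour is Kir2.1, which probably presses against ASAP3's voltage-sensing domain. At identical clamped voltages, it cuts the response by about half and pushes the midpoint positive. With a published or sensor-only curve, students would underestimate the depolarization and think that the cells disobeyed the Nernst equation.

Build the chart from cells with the same Kir2.1 expression as the class dishes, matching DNA amounts and time after transfection. Clamp from −120 to +80 mV, normalize to −120 mV, and fit a Boltzmann curve to each cell, distrusting nearly flat ones. Series-resistance correction won't restore the response, because suppression needs no current. The loss varies with expression, so show the spread between cells on the chart and have students average many cells.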